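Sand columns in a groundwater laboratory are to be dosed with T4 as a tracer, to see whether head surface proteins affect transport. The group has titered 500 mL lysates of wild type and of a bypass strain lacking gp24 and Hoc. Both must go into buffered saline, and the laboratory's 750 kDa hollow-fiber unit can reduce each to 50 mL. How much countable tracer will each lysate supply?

A plaque arises only from a particle that is still infectious. A sample with titer T and volume V therefore holds N = T × V useful particles.

To be counted after processing, a particle must stay behind the membrane, drain from the apparatus, tolerate the buffer and survive the flow. Writing these successive fractions as m, d, b and f gives

R = (T_out × V_out)/(T_in × V_in) = m × d × b × f.

Thus, going from 500 mL to 50 mL with unchanged titer means R = 0.1.

Predicting one yield from pore size considers only m. Yet f can fall in T4 lacking both gp24 and Hoc, even though Hoc barely affects heat or pH tolerance and the heads may look normal by microscopy. The evidence is thin, with no proven mechanism or safe pressure, so f must be measured. The procedure follows.

1. Avoid the pump by default. Run the double mutant through Sepharose 4B by gravity in the final buffer and collect the void-volume peak. Split large volumes across runs, and keep the phage cool and near neutral pH.
2. Compare the diluted titer with the dose required. If it falls short, grow a richer lysate or test gentle concentration on an aliquot.
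3. If pumping is still needed, reserve most of the lysate and pilot both strains at the intended pressure, flow and number of passes. Hold unpumped aliquots in the final buffer equally long.
4. Titer input, exchanged material, concentrate, permeate, rinse and controls in replicate that day, and calculate R for each stage.
5. Separate the factors. The permeate reports on m, the rinse on d and the unpumped control on b. Remaining mutant-specific loss points to f.
6. Scale up only when repeated pilots supply enough infectious tracer, and retiter before dosing.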